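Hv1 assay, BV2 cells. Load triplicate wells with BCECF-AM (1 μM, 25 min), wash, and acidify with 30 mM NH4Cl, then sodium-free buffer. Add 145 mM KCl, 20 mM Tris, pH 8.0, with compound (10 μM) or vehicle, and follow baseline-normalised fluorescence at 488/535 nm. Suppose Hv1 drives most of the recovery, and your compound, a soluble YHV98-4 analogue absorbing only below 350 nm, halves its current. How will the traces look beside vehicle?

Let's follow what the cells experience. Ammonium withdrawal leaves them acidic, and sodium-free buffer stalls sodium/proton exchange. High potassium then depolarises them while pH 8 outside steepens the proton gradient. Both favour Hv1 opening, so protons leave and BCECF brightens.

What else could that buffer do? Nearly half the Tris is uncharged at pH 8, and some could enter and bind protons. To hide inhibition, that route would have to rival Hv1, but we have assumed Hv1 carries most of the recovery. It just adds to a modest background shared with vehicle.

Could we be changing the signal without changing pH? The compound absorbs at neither 488 nor 535 nm and is soluble, so filtering and scattering are unlikely. Dye leakage, bleaching and cells loosening in divalent-free buffer could cause drift, but over a few minutes this should be small and similar with matched solvent. Baseline normalisation handles loading differences, and the compound arrives after acidification, so starting pH should match.

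We should therefore see both traces start at 1 and rise, with the compound trace climbing more slowly. If Hv1 supplies roughly 80% of recovery, the initial slope will be about 60% of vehicle, assuming prompt block. The gap will be clearest early to midway, then narrow as the gradient dissipates and BCECF nears the top of its range. The treated cells may eventually reach a similar plateau, so we should compare initial slopes.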